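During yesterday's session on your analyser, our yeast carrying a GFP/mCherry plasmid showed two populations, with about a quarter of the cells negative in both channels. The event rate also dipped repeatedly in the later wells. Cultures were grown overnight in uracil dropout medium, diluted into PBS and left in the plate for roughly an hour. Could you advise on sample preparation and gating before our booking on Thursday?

The double negatives are most likely cells that have lost the plasmid, and the dips are most likely yeast settling and clumping during that hour. Plasmid-free cells arise continually even in dropout medium. A quarter is unremarkable for a 2-micron plasmid, though somewhat high for a centromeric one. Dead cells from a saturated overnight culture may contribute too.

For Thursday, I'd prepare the samples as follows:

- Start from fresh colonies on selective plates. Dilute the overnight cultures to an OD600 of about 0.1 to 0.2 in fresh dropout medium and grow for four to six hours.
- Dilute to roughly 1 to 2 million cells per mL in filtered PBS just before running. Adding 2 mM EDTA helps with flocculation.
- Resuspend immediately before loading, enable mixing between wells, and load only a few rows at a time.
- Bring untransformed cells, grown with uracil, and single-colour controls if you have them.

Gate in this order:

- Plot scatter against time and exclude unstable stretches.
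- Select the yeast on forward and side scatter, then singlets on area against height.
- Select mCherry-positive cells using the untransformed control, provided mCherry is your constitutive reference. If both colours vary experimentally, exclude only the double negatives.
- Collect at least 10,000 gated cells at a low flow rate, and report median GFP/mCherry along with the percentage excluded.

To identify the negatives, add a dead-cell stain such as DAPI to a spare sample, since propidium iodide overlaps with mCherry. You can also plate equal volumes on YPD and dropout agar, where about a quarter fewer colonies on dropout would support plasmid loss. If it becomes limiting, integrating the reporter is the lasting fix.

Please also rerun your first sample, freshly mixed, at the end. If the rate still dips, tell us so that we can check for a partial clog or air in the line.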